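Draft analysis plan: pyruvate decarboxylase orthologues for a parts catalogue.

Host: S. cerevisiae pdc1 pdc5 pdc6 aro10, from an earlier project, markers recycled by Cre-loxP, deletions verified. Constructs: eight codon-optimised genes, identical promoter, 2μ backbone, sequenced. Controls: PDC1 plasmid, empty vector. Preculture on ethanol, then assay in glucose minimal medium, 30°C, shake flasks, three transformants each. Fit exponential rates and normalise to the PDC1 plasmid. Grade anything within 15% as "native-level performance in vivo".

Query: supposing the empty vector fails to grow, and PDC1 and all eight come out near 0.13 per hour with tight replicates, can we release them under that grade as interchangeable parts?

If the empty vector fails on glucose, growth depends on the introduced gene, so residual host decarboxylase activity is an unlikely explanation. Sequenced constructs and three transformants each also make cloning errors or occasional suppressors poor explanations for consistent rescue. I would accept that all eight enzymes function.

The absolute rate gives me pause, though. Ordinary laboratory S. cerevisiae grows at roughly 0.3 to 0.4 per hour in glucose minimal medium at 30°C. Your PDC1 control would be at well under half that, and normalising to it hides the shortfall. Plasmid burden could contribute, but I would not normally expect it to cost so much. Nine different enzymes converging on the same low rate suggests that something they share sets the ceiling.

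The inherited host is a plausible source. Strains lacking pyruvate decarboxylase are glucose sensitive and can acquire suppressors, for example in MTH1, that restrict glucose uptake. Repeated Cre recycling can also rearrange chromosomes between leftover loxP sites. Confirming that the four genes are absent would not exclude either, and an auxotrophic limitation could look similar. I cannot identify the cause from these data, but under any such ceiling a mediocre enzyme and an excellent one could both supply enough flux, especially from a multicopy plasmid. Tight replicates would then reflect only how reproducible the ceiling is.

I would not release them as native-level or interchangeable, since I think it likely that this assay is masking differences. For now, describe them as complementing the deletion in this host on a 2μ plasmid. To earn the stronger grade, run the Pdc-positive parent with an empty vector in the same medium, then compare the genes at single copy under the PDC1 promoter in a host where PDC1 itself restores approximately the parental rate.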